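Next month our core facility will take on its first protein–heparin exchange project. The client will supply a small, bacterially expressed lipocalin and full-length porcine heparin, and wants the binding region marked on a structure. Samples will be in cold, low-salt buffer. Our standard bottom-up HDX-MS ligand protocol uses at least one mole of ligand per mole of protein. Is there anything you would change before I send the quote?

I'd quote for a short titration, led by five proteins per heparin chain. With this kind of protein and buffer, your standard dose can leave everything looking protected and much of the sequence without usable peptides. My money is on 5:1 giving a cleaner map than even 2:1, but what one lab sees another may not, so test it on the client's material.

Set up protein alone and protein:heparin at 5:1, 2:1 and 1:1. To get heparin in mg/mL, multiply protein µM by chain kDa and divide by 1000 times the ratio. Add a control with the 1:1 dose delivered only at the quench. Label replicates for 30 seconds, then compare uptake and coverage.

I'd bet that several proteins share each chain, whereas aggregation is only a hunch about why maps go bad. If the quench control suffers, you have interference after labeling, and my first try would be stripping out heparin before digestion. If nothing is protected, verify binding in the labeling buffer and then increase the heparin.

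Plan the main run at 5:1, and return to your standard protocol if 1:1 proves localized and well covered.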